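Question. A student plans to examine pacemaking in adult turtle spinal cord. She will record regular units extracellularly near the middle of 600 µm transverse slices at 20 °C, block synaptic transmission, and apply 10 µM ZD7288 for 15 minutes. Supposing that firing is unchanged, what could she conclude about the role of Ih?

Model answer. An unfamiliar preparation is being scored once, on a conventional schedule. Under those circumstances a long lag and true insensitivity give identical readings. Impaired bacteria-bursting enzymes are similarly mislabelled inactive when recording stops before their delayed attack shows.

Her lag would be the onset of channel block. In thick adult spinal slices at room temperature, limited measurements indicate that this dose can need 70–90 minutes, probably partly through slow penetration. Turtle tissue may behave likewise, making dependent neurons appear resistant. She could conclude only that firing survived 15 minutes of exposure.

She should voltage-clamp a few turtle neurons at matching depth, temperature and flow, and use the exposure at which Ih block becomes almost complete. Pending that check, she should apply ZD7288 for 90 minutes and measure the last five against time-matched vehicle recordings.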